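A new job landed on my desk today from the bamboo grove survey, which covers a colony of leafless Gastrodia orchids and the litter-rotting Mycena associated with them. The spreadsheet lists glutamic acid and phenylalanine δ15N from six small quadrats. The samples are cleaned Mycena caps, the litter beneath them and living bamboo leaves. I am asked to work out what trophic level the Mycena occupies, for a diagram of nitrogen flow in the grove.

These numbers arise because an organism processes its amino acids differently. A fungus digesting plant remains ends up with glutamic acid (Glu) several per mil heavier than its food, while its phenylalanine (Phe) stays close to the starting value. The gap therefore records the feeding step.

The orchids make me pause. When a plant draws organic nitrogen from a fungus, its Phe can rise by 10–20‰ with little change in Glu, probably through phenylpropanoid synthesis. That cancels the fungal step and makes the plant look autotrophic. Orchid tissue would need each amino acid judged separately against local autotrophs and its partner.

Looking down the sample column, though, I find no orchid tissue. My chain ends at the mushroom, before that enrichment happens, so the standard calculation applies.

I will use TP = (Glu − Phe + 8.4)/7.6 + 1 for every sample and summarise the trophic positions across quadrats. Bamboo should fall near 1 and the fungus at roughly 2–3. The Mycena mean and its spread can then go into the diagram.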